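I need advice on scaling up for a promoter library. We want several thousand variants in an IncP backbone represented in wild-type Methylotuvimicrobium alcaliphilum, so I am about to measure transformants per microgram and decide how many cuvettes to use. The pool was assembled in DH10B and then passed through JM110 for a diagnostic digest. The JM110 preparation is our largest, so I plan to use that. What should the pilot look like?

Go back to the DH10B pool and expand it, keeping enough clones to preserve diversity. Passage through JM110 removed Dam and Dcm methylation. Plasmid lacking both marks, or just Dcm, may produce no M. alcaliphilum colonies, and adding cuvettes will not overcome that.

1. Pulse the DH10B library, a proven vector from DH10B and a no-DNA blank. Include an equal mass of the JM110 material as a check, since evidence for this preference is sparse.
2. Using the DH10B DNA throughout, refine the buffer, voltage and antibiotic-free recovery, beginning with overnight.
3. Over about three runs, calculate colonies / (micrograms of DNA × fraction plated), and verify a sample by PCR.
4. Divide the number of transformants you need by the yield per cuvette. Allow a generous excess, because cells that divide during recovery produce duplicate clones.

If coverage remains inadequate, pilot a recipient cured of its native plasmid. That plasmid may obstruct IncP establishment even when the library arrives by conjugation, although the value of curing for electroporation remains unconfirmed.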